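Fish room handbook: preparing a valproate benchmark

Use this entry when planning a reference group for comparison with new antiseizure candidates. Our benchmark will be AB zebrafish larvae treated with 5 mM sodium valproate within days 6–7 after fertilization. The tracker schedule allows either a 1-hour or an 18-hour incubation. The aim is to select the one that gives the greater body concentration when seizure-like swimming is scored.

Most people would choose overnight, expecting fuller absorption. In these larvae at this dose, however, one hour yields a few percent of the bath concentration, and 18 hours leaves about a third as much. Other labs' results are mixed, so verify this here.

1. Run both incubations at 28.5 °C in the dark, finishing together, so that age cannot explain a difference.
2. Score behavior after each. Add solvent and valproate-only wells, since overnight dosing slows normal movement too.
3. Take three six-larva pools per incubation. Give them a 15-second rinse in 1% bovine serum albumin and identical, thorough washes to remove external drug.
4. Dip and immediately wash extra larvae to expose carryover. If it is substantial, wash better and rerun.
5. Measure by liquid chromatography–tandem mass spectrometry. Calibrate in larval extract, because tissue alters the signal.
6. Note health, final pH and bath concentration, since changes complicate interpretation. If needed, buffer, renew or dilute the bath and rerun.
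7. Adopt 1 hour if levels fall. Otherwise, use overnight.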